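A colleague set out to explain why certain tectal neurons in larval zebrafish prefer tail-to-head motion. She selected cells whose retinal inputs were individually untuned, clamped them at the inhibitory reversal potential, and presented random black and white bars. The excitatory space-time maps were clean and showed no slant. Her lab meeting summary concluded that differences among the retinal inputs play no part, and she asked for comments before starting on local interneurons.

The recordings argue against a strong kinetic gradient, but the conclusion goes further than they allow. Inputs with the same kinetics can produce nearly as much selectivity if their fields differ in size, orientation or surround. Because every bar activates several overlapping inputs, these arrangements may leave no recognizable mark on the clamped current. The deciding experiment is to map the inputs one by one.

She should determine each neuron's preferred direction and image glutamate along its dendrites, using regions small enough to avoid blending terminals into falsely broad fields. Independent black or white bars should lie perpendicular to the preferred axis, with widths scaled to resolve larval fields. She should pick a 20–200 ms update interval from pilots, collect until split halves match, and repeat at other orientations to reveal elongation.

Averaging by bar position in 20 ms bins after onset gives each terminal's map. She can read kinetics at its center, half-maximum width at its peak time, and surround strength, reach and timing on its flanks. Each measure should be regressed against position along the preferred axis, allowing for grouping by neuron and larva.

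Flashes and moving bars then provide a cross-check. A kinetic account requires slow inputs at the tailward side of the field and fast ones headward. A size account requires fields growing headward, with unchanged flash kinetics and longer motion responses. An orientation account requires long axes rotating from across the motion to along it. Surrounds may change in either direction.

Last, the summed fits should predict unused motion trials at several speeds. She should score ΣR(θ)cos(θ)/ΣR(θ), with R the peak response and θ the angle from preferred, and rescore after making each property uniform in turn.

These are possibilities drawn from models, and their frequency in fish is unknown. Interneurons remain worth testing whatever the imaging shows.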